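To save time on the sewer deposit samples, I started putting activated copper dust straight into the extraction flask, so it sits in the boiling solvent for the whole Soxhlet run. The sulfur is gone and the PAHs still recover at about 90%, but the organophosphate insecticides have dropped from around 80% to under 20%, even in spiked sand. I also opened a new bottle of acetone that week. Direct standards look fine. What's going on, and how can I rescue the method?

The copper dust is almost certainly degrading your organophosphates. Many contain sulfur and react at activated copper surfaces, and fine dust with hours in boiling solvent gives them ample opportunity. PAHs are inert to it, and the loss in spiked sand rules out the sewer matrix. Acid left over from activation could add to the damage, while the acetone is a distant possibility.

To confirm, reflux three spiked portions of solvent for your usual time: the new acetone mixture alone, the same with copper, and a different acetone lot alone. If only the copper flask is low, you have your answer. If the new acetone alone is low, replace it.

Then I would rescue the method this way:

1. Take the copper out of the Soxhlet and clean any residue from the flasks. If your previous sulfur cleanup gave 80%, simply go back to it.

2. If you need a new cleanup, try 10 to 40 mesh copper granules after extraction, which are much gentler when used cold. Activate with concentrated hydrochloric acid and rinse three times each with ultrapure water, methanol and dichloromethane. Exchange the extract into isooctane, add half a teaspoon at a time until fresh copper stays bright, and refrigerate overnight, adding more if it darkens. Check each insecticide, and don't assume granules are safe to boil.

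3. Another option is tetrabutylammonium sulfite, as in EPA Method 3660B. Exchange into 1 mL of hexane, add 1 mL of reagent and 2 mL of isopropanol, and shake for at least a minute, adding sodium sulfite until some crystals persist. Add 5 mL of water, shake and collect the hexane. Re-extract the aqueous layer twice and dry the combined extracts. Check polar compounds such as dimethoate, which can stay in the water.

4. If recoveries stay poor or the extracts are greasy, use gel permeation chromatography, which removes both fat and sulfur.

Alternatively, split the extract and give only the PAH portion copper dust, using a gentler cleanup on the rest.

Verify recovery and sulfur removal in a real deposit as well as running spiked sand, with a labeled organophosphate such as chlorpyrifos-d10 added before extraction, because PAH surrogates will miss this failure. Your existing PAH results should stand if their QC passed, but the insecticides need fresh extractions, since the degraded material cannot be recovered.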